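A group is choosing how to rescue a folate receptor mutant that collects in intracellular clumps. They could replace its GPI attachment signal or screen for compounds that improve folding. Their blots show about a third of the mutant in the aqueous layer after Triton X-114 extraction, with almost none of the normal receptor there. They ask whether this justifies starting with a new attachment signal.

The choice depends on what puts a molecule in the aqueous layer. Let a be the anchored fraction, and m the share of anchored molecules whose lipid is inaccessible. With ideal partitioning:

Aqueous fraction = (1 − a) + am.

One third could mean that a third lacks anchors, or that all are anchored and a third is masked. Clumping makes masking plausible, and a new signal would not address it. To distinguish these cases, drive m toward zero by denaturing before anything is separated.

1. Lyse a 35-mm well in 400 µL of 2% Triton X-114 in PBS, pH 7.4, for 30 minutes on ice. Clear at 16,000 × g for 2 minutes at 4°C. Save some for native partitioning.
2. Per reaction, combine 120 µL each of lysate and 6 M guanidine hydrochloride, giving 3 M. Allow 45 minutes at room temperature.
3. Add 150 µL lysis buffer and 1,000 µL wash buffer (0.1% Triton X-114 in PBS). Guanidine becomes 3 × 240/1,390, about 0.5 M, which can still stop the anchor-cleaving enzyme PIPLC.
4. Warm to 37°C for 10 minutes, spin unchilled at 21,000 × g for 10 minutes, and remove all the aqueous layer.
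5. Chill the remaining 50 µL or so with 550 µL wash buffer until clear. Guanidine becomes 0.5 × 50/600, about 0.04 M.
6. Incubate with or without 8 U PIPLC for 2.5 hours at room temperature.
7. Separate again, add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS buffer, and blot equal proportions.

Read loss from detergent, since delipidated protein binds PVDF poorly. If an endogenous anchored protein fails to shift, add a wash and check the enzyme.

If denaturation moves the aqueous pool into detergent and PIPLC releases it, favor the folding screen. Masking is inferred from limited evidence, so do not use these blots to calculate a.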